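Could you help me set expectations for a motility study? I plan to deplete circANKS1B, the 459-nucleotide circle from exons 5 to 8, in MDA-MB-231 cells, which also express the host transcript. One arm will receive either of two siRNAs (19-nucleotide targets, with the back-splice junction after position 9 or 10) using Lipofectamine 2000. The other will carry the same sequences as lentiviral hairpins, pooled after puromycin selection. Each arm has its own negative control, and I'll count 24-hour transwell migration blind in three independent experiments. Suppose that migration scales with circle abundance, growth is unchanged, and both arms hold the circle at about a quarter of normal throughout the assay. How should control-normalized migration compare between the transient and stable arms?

I'll follow the guide from delivery to the cell count. A transfected siRNA loads into Argonaute directly, while a hairpin is first transcribed, exported and cut by Dicer. Those routes can yield different amounts of active guide, but you have stipulated the same depletion throughout the assay, so differences in delivery and persistence are already accounted for.

Once loaded, could the guide attack linear ANKS1B instead? Each half of its target occurs in the messenger RNA, but at separate sites, offering only nine or ten matching bases each. Efficient cleavage needs pairing through the seed and across the centre of the guide, which neither half provides. A shift of a base or two in Dicer processing is unlikely to change that. One half can match the seed, but a lone coding-region site usually represses weakly. To separate the arms, host silencing would have to be substantial, differ between them and affect migration. I think that unlikely, and qPCR for exons outside the circle would check it.

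Next, the cleaved circle becomes a linear RNA, which might in principle retain its binding partners. However, it has neither a cap nor a poly(A) tail, so exonucleases should clear it quickly in both arms, leaving the same intact quarter to function.

Finally, the cells must cross the membrane. Lipofection or puromycin selection could alter baseline motility, but each arm's own control largely divides that out. Pooling limits clonal quirks, and unchanged growth removes a cell-number bias. Long-term adaptation would require migration to uncouple from circle abundance, contrary to your premise.

I therefore expect about the same reduction in control-normalized migration in the transient and stable arms. If migration is directly proportional to the circle, both should be near 25% of their controls. If some motility is independent of it, both will sit similarly higher, even if their raw counts differ.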